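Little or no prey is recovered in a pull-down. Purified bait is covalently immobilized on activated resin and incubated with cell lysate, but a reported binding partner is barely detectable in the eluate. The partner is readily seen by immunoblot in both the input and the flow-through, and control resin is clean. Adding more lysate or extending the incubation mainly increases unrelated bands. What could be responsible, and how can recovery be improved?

My best bet is that coupling has blocked or inactivated the bait. Prey remaining in the flow-through, with no gain from extra lysate, points to too little functional bait. In order of likelihood, I'd consider these causes:

1. The bait is obstructed or poorly coupled. Check its depletion from the coupling solution, and exclude Tris or glycine from amine coupling. Shorten the reaction to limit multipoint attachment, or capture through a terminal tag or biotin.
2. The complex dissociates during washing. Use three cold washes totaling under five minutes, with 100 to 150 mM NaCl and 0.05 to 0.1% NP-40.
3. The interaction needs a cofactor or modification. Match the reported conditions, add phosphatase inhibitors, omit EDTA if metals matter, and consider bait made in mammalian cells.
4. Captured prey isn't eluting. Heat the spent resin in SDS sample buffer and blot that.

The quickest test is to incubate 5 to 10 µg of soluble tagged bait with 0.5 to 1 mg lysate for an hour at 4 °C, then capture it. Run your current resin alongside, and blot the washes, eluates and boiled beads. Recovery only with soluble bait implicates immobilization.

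If both fail, try co-immunoprecipitation after crosslinking cells with about 1 mM DSP, which can preserve transient complexes.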